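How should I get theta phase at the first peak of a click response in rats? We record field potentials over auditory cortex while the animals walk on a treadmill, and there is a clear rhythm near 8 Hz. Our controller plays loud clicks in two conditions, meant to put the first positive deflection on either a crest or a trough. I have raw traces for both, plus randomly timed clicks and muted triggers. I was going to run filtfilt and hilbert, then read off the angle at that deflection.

**Best answer**

Use an estimate that sees only samples up to the moment you care about. Because filtfilt also runs backward, the large, later part of the click response can leak into earlier phases. Both conditions share that response, so groups that are opposite at onset can look nearly aligned a few tens of milliseconds later. Correct onset phases don't exclude this, and it doesn't mean your controller missed.

The likely reason is that rhythm and response add as vectors. Where they oppose, amplitude shrinks while the angle holds, until the response dominates and the angle swings.

1. Find each rat's theta frequency f from a spectrum with the 1/f trend removed. Get the deflection's latency L, in seconds, from the random clicks.
2. Calculate each onset target as (desired phase − 360° × f × L) modulo 360°, with crests at 0°.
3. Apply the endpoint-corrected Hilbert transform to raw windows ending at onset and at L. Fourier transform each window, zero the negative frequencies and double the positive ones. Multiply by the complex response of a causal band-pass from 0.75f to 1.25f, invert, and take the last sample's angle.
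4. Score the controller at onset by averaging exp(i × (measured − target)), in radians. The angle is bias and the length is consistency. Reusing the controller's own algorithm flatters the score.
5. Report the causal phases at L, which should be nearly opposite.

The evidence comes from human alpha and lacks ground truth, so check your own data. Plot both estimates over time, looking for an amplitude dip and phase swing in one condition. Then add the mean random-click response to your muted trials and run both pipelines. If the zero-phase angles merge there, merging requires no reset. Expect less of it with weak responses.

Causal filters also lag. Preserved separation shows where theta was heading, without proving that it carried on undisturbed.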